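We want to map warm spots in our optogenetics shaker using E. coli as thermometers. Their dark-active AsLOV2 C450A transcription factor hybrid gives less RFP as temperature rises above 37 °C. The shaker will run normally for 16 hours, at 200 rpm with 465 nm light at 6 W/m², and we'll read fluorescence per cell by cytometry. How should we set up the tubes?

Uneven cell numbers would be the usual objection, but you are measuring per cell. What concerns me is trusting one altered residue to shut out a second input, when partial function often survives such changes. Proteins mutated to resist a protease can still get cut, probably at an adjacent position.

Your mutant retains its flavin, and any response to light lowers RFP just as warmth does. Brightly lit positions would look hot even at 37 °C.

At your dose, expect exactly that. C450A is adequate for brief handling, but 16 hours of this blue light switches hybrids off. Use vented, lightproof tubes, and calibrate against dark cultures at known temperatures from 37 to 41 °C, with insert-free controls. Shielding also changes how much heat a tube absorbs, so measure illuminated broth with a physical probe and keep the bacterial thermometers dark.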